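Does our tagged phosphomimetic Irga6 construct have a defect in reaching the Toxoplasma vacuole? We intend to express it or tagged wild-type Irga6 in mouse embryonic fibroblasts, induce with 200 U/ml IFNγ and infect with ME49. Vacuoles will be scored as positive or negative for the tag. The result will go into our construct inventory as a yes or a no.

The endpoint will be the fraction of tag-positive vacuoles at 200 U/ml. Weak induction is needed when looking for the Irga6 loss caused by transgenic ROP18 in CTG, which this dose conceals. Phosphomimetic Irga6, however, reaches fewer ME49 vacuoles than the wild-type protein even under routine induction. Counting understates the defect because the remaining positive vacuoles are also dimmer, but the inventory asks only whether a defect exists. We will therefore count coded coverslips as planned and enter a yes if the mutant's fraction is consistently lower.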